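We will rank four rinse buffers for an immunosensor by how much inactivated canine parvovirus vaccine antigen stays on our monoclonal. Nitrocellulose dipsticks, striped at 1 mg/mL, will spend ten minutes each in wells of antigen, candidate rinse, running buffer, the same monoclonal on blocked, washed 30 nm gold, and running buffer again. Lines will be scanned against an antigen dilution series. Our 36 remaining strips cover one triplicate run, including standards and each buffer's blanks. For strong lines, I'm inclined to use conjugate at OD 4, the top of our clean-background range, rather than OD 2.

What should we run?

The main worry with OD 4 is that strong lines could flatten the differences between rinses. However, plentiful conjugate helps make retained antigen the limiting ingredient, and you already know the background is clean. Halving it would weaken the faintest lines without curing saturation of the capture stripe, which depends on antigen loading.

Using the same monoclonal twice could create competition, but parvovirus capsids repeat their epitopes, so captured particles should still have sites available. Washing the conjugate removes most free antibody that might occupy them. The gold-bound antibody could also carry off antigen that lets go of the stripe, though I expect little loss in ten minutes from capsids held at several points, and the standards undergo the same exposure.

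The rinses can do more than release antigen. Salt or extreme pH could aggregate gold, but the intervening running buffer should clear them before the conjugate arrives, and each buffer's blanks would reveal false lines. A harsh rinse could also lift antibody from the nitrocellulose or damage the epitope, which would look like dissociation. I can't exclude that without the recipes, but it seems unlikely to dominate with ordinary mild rinses, and OD 2 would not help. Soluble vaccine additives should likewise have washed through well before detection.

Run the single triplicate experiment at OD 4 as planned, with twelve test strips, twelve buffer blanks and twelve standards. Splitting the strips between conjugate strengths would sacrifice replication that the ranking needs.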